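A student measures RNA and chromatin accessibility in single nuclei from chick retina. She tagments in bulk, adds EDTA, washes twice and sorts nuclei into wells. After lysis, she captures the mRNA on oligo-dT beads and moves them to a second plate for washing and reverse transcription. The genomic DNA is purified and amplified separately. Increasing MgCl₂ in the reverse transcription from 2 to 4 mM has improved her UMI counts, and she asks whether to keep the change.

**1. When can extra magnesium during reverse transcription harm an ATAC library?**

It can do so when tagmented nuclei undergo lysis, reverse transcription and barcoding PCR in one compartment. The likely explanation is that leftover Tn5 regains activity and attacks liberated DNA, while unused adapters act as primers. The fraction of reads in peaks then drops. Such reactions call for 1 µM non-amplifiable decoy duplex and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, alongside the 4 mM MgCl₂.

**2. Does her protocol create those conditions?**

It does not, because she moves the mRNA to another plate first. The DNA that becomes her ATAC library never contacts the reverse transcription buffer. Whatever survives the EDTA and washes, changing magnesium in the RNA plate cannot cause cutting or priming in the DNA plate.

**3. How should she decide?**

She should treat this as routine RNA optimization and compare UMIs per nucleus at the same sequencing depth. If the improvement holds, she can keep 4 mM, add no suppressors and prepare her ATAC libraries as before.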